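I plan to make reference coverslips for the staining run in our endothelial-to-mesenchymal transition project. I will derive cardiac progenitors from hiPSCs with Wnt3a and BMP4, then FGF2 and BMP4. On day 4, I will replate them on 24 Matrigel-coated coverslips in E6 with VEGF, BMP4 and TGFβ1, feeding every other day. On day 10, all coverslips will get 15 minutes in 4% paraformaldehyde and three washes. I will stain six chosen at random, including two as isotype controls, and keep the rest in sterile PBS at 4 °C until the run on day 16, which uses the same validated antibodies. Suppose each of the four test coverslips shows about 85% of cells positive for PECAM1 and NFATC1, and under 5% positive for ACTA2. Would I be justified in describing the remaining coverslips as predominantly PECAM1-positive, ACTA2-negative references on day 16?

Your medium contains TGFβ1 and BMP4, which can push endothelial cells toward an ACTA2-positive state, so a living culture could look quite different six days after you sampled it, although findings on that shift vary from lab to lab. But you fix all 24 coverslips on day 10. Fifteen minutes in 4% paraformaldehyde is ample for a monolayer, and it ends signalling and new protein synthesis. Whatever balance those factors had struck with VEGF is the one preserved, which leaves only sampling and storage to consider.

Can four coverslips speak for the eighteen you keep? They come from one differentiation, receive the same handling and are chosen at random, and each gives about 85% PECAM1-positive cells with under 5% positive for ACTA2. That agreement cannot exclude an occasional poor coverslip, but it argues against wide variation. Your margin is also generous. Even if every ACTA2-positive cell were among the PECAM1-positive ones, about 80% of the cells would still fit your description. With validated antibodies and isotype controls to show the background, there is little reason to distrust those counts.

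Storage could mislead you if it weakened the PECAM1 signal or raised the background enough to resemble ACTA2. Prolonged exposure to fixative can mask epitopes and add autofluorescence, but your three washes remove the free fixative. Cold, sterile PBS limits microbial growth and degradation, and six days is a short, routine interval for crosslinked junctional and cytoskeletal proteins. A slight loss of brightness would hardly turn so large a majority into a minority. Nor would the low ACTA2 count be an artefact of storage, since you will already have seen it in freshly fixed cells with the same antibody.

So yes, you would be justified, and I would be confident going ahead as planned. The exact percentages may shift a little between coverslips and staining sessions, but your claim does not depend on them. Describe the set as predominantly PECAM1-positive, ACTA2-negative reference coverslips, fixed on day 10, and use them in the day 16 run.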